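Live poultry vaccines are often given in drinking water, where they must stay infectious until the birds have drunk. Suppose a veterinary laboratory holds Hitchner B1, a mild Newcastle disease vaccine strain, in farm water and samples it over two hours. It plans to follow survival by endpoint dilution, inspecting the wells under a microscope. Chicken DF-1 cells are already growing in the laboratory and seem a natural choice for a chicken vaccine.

An indicator cell must show infection as well as support it. With the related LaSota vectors, DF-1 cells may look unaffected, and HEK293 may show only isolated rounding. Such plates could make surviving vaccine appear inactive. Success with a GFP reporter is no safeguard, since visible damage varies with construct and medium.

Begin with adherent Vero cells at 15,000 per well in glutamine-supplemented, serum-free VP-SFM. A day later, replace the medium with 100 µL of each dilution containing 1 µg/mL TPCK-trypsin. Mocks receive matching trypsin and diluted water without vaccine. Keep the plates at 37°C, and on days 4 and 7 record aggregates or broken monolayers absent from mocks.

For tenfold steps, sum the positive fractions starting at the last fully positive dilution, add that dilution's log10 reciprocal, and add 0.5. This gives log10 TCID50/mL, whose decline measures the loss.

The preference for Vero may not extend to B1. First titrate fresh vaccine in triplicate on candidate cells and media, and favor clear, early damage, the highest titer and healthy mocks.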